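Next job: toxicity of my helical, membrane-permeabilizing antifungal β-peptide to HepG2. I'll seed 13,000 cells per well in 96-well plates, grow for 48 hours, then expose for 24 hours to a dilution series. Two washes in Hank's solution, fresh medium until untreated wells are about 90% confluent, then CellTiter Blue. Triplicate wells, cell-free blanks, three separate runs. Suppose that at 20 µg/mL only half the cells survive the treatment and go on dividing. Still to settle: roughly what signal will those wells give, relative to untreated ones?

Those wells should give roughly 50% of the untreated signal, after subtracting the cell-free blanks.

CellTiter Blue measures resazurin reduction, which is approximately proportional to the number of living cells. If half survive and divide at about the usual rate, both populations expand by the same factor and the ratio stays near one half. Reading at about 90% confluence limits the chance for treated wells to catch up while the controls plateau, although some slowing in the controls could nudge the figure slightly upward.

Could I be counting damaged cells that still metabolize but will die later? That would require a sizeable population to linger until the reading, as can happen with DNA-damaging drugs. A membrane-permeabilizing peptide generally kills within minutes to hours, and leaky cells quickly lose their reducing capacity. After 24 hours of exposure, two washes and a recovery period, the killed cells will contribute very little, and the survivors here are dividing. I'll expect about half the control fluorescence, putting 20 µg/mL close to the IC50.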